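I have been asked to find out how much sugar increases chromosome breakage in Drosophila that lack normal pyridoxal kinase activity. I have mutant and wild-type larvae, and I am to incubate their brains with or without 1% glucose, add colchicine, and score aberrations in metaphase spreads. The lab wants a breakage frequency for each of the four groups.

My first concern is that the same colchicine dose will not arrest these groups equally. In glucose, roughly two in five dividing mutant cells keep their spindles, and some enter anaphase. The other groups lose theirs, so my key group may yield the fewest scorable metaphases.

Tyrosine should roughly halve that resistance. Pyridoxal phosphate would also help, but it suppresses the breakage I want to measure.

I will dissolve tyrosine at 1.7 mM (0.31 mg/mL) in warm 0.7% NaCl, cool it, and add fetal bovine serum to 10%. All four groups get this medium from the start, in 2 mL at 25°C. Colchicine goes in at 2.5 hours, to 10 µM, and hypotonic treatment and fixation follow at four hours. I want 800 metaphases from at least eight brains per group, with each brain expressed as 100 × aberrations / metaphases.

Some spindles will survive, so I will watch for anaphases and stain parallel brains for tubulin. Tyrosine appears to leave breakage alone, but the evidence is thin, so I will also score glucose-treated mutants without it.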